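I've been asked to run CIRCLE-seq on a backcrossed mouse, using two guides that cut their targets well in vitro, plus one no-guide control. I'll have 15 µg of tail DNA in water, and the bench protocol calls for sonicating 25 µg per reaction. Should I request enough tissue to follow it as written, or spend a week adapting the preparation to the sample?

Weak guides would be the obvious way to waste this DNA, but both are known to cut. What bothers me is that I'm about to size a sample from someone else's efficiency. A recovery figure belongs to the steps that produced it, and treating it as a constant makes more material look like the only answer.

Three reactions need 750 ng of circles. At the 1% implied by the protocol, that means 75 µg, so I'd dismiss my sample as five times too small. Yet that percentage comes with sonication, which may leave many ends unfit for ligation.

I'll adapt the preparation, because fragmenting with enzymes can raise CIRCLE-seq recovery to around 7%. That would bring my requirement down to about 11 µg. The figure has little replication behind it, so I need my own. I'll run a digestion time course on spare tail DNA from the same extraction method, pick the time that gives 300 bp, and take 4 µg of the real sample through to circles, keeping EDTA out of the digest. If I recover more than 5%, my 15 µg covers everything. I'll request tissue only if I fall below that.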